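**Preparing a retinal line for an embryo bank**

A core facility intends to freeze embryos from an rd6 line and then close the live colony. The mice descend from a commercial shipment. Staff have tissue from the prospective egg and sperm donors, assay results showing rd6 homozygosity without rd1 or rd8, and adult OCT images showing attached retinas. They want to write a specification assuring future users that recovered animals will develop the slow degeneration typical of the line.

Freezing preserves unwanted alleles along with the intended one, and these records cannot exclude *Pde6b* rd10. This allele can occur in commercially obtained rd6 mice. It lies in exon 13, beyond the reach of an rd1 assay directed at exon 7, and carriers show no detachment. Yet about a quarter of the embryos from two carriers will be homozygous and will grow into mice that lack a detectable outer nuclear layer at six weeks.

The decisive step is therefore to test each donor directly. Amplify exon 13 as a separate product and Sanger sequence the c.1678C>T site (p.R560C). On the coding strand, a single C peak identifies a wild-type animal, superimposed C and T peaks a carrier, and a single T peak a homozygote.

Accept only rd6 homozygotes that are wild-type for rd1, rd8 and rd10. A valuable carrier can be mated to a noncarrier, and clean rd6 homozygotes chosen from the progeny. Store donor DNA, and apply the same tests to any animal added later.

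Before closing the colony, raise litters from the accepted donors and examine them by OCT at four and six weeks. The outer nuclear layer should persist. Severe thinning or detachment in part of a litter points to another mutation. Repeat the imaging in generations bred after recovery, since normal first litters do not exclude a recessive allele.

For unexplained cases, sequence affected and unaffected relatives to about 30-fold genome coverage. Where an affected-by-unaffected mating gives mixed offspring, filter for both recessive inheritance (affected homozygous, unaffected heterozygous) and dominant inheritance (affected heterozygous, unaffected wild-type). Examine coding variants first, and verify them in further animals.

Evidence on rd10 contamination is limited and does not establish its frequency or whether it originates with suppliers. The specification should therefore state exactly which sites were tested in these donors.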